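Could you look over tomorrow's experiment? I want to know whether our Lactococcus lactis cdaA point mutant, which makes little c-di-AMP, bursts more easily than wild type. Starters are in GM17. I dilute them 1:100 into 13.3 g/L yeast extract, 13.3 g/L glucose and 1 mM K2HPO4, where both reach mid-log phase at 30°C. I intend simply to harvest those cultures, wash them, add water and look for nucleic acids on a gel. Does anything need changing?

Your plan is sound. This comparison can mislead when the cells are harvested from GM17, heart infusion or broth with added NaCl, because such growth can protect a fragile mutant even after washing. Your last culture is in unsalted glucose-yeast extract, which lets the defect show, and a 1:100 inoculum brings little GM17 with it. Go ahead with the cultures as you described them.

1. Grow both strains without shaking to an OD600 of about 0.5. Harvest by density, since the mutant may take longer to get there.
2. Centrifuge 1.5 mL of each for 3 minutes at 12,000 × g and remove the broth.
3. Wash the pellets in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and supplemented with 10 mM MgSO4. Spin for 1 minute.
4. Repeat with the same buffer at one-tenth strength. Set the washes aside on ice.
5. Resuspend each pellet in 100 µL of pure water, pipetting both in the same way.
6. Start a 3-minute spin at 17,000 × g within 1 minute of adding the water.
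7. Load 20 µL of each supernatant in neighboring lanes of an agarose gel, taking care to leave the pellets behind.

Stronger genomic DNA and rRNA bands in the mutant lane mean that it lyses more readily under these conditions. Confirm the pattern with independent cultures, and describe it qualitatively, because this gel will not establish a fold difference or tell you the cells' turgor.

Should both lanes be empty, run the saved washes to see whether the cells broke before reaching the water. Only if those are also empty would I try a second growth medium before calling the strains equally stable.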